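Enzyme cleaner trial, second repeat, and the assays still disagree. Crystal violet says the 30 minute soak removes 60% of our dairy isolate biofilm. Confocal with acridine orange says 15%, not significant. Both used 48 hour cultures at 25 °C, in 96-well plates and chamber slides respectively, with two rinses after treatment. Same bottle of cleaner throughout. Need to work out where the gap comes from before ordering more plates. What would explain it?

Most likely the cleaner removes matrix while leaving most cells attached. Crystal violet stains both, whereas acridine orange mainly reports nucleic acids, so both results could be right. I'd check these in order:

1. Test for matrix loss by adding SYPRO Ruby biofilm matrix stain for protein, or a fluorescent lectin for polysaccharide. Use separate chambers, because acridine orange's broad emission interferes. A large matrix drop with little cell loss would explain the gap.
2. The vessels may grow or release biofilm differently, especially if the slides are glass. Crystal violet also counts the ring at the air interface, which confocal misses. Look for that ring, and match the surface material and liquid depth.
3. Rinsing is often harsher in small wells, stripping biofilm that the enzyme has only loosened. Pipette gently down the wall in both formats, and compare against buffer-soaked controls.
4. Imaging may understate removal if the signal saturates or fades deep in thick controls. Check side views, fix the settings and use preset fields.

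The quickest first test needs no new plates: run crystal violet and confocal on parallel chamber slides. If the gap closes, the vessel or rinsing was responsible. If it persists, suspect matrix loss or imaging.

Should that be ambiguous, scrape and plate the survivors, ideally from stainless steel coupons, since remaining cells can reseed a dairy line.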